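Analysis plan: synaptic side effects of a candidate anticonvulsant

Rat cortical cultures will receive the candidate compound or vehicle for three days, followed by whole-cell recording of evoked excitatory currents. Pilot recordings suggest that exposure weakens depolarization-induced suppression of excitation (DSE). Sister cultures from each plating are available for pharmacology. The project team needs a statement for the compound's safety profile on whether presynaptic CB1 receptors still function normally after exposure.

The customary test is a WIN55,212-2 concentration-response curve, but both its maximum and its EC50 can remain normal when CB1 is too impaired to support DSE. The probable explanation is receptor reserve, which lets a high-efficacy agonist act through a small share of the receptors. Our primary comparisons will therefore use the endogenous agonist 2-AG and the partial agonist THC.

1. We will apply 2-AG to treated and vehicle sister cultures, bypassing synthesis. Concentrations will initially span 0.1–10 µM and be adjusted until both curves plateau.
2. We will apply THC at approximately 0.01–1 µM while stimulating at 0.1 Hz, because higher rates reduce inhibition by partial agonists.
3. WIN will serve as a comparator at that same rate.
4. Percent inhibition will equal 100 × (1 − drug amplitude/baseline amplitude). EC50s and maxima will be compared using logistic fits. Responses too small to fit will be analyzed by two-way ANOVA over shared concentrations.
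5. If 2-AG loses effectiveness, a submaximal concentration will be retested with its breakdown blocked by 1 µM JZL184. Longer-lasting DSE will verify the block, and a continuing deficit will count against accelerated degradation.
6. Specificity will be assessed at adenosine A1 receptors, using the partial agonist capadenoson at 30 nM and the full agonist cyclopentyladenosine at 10 nM.

Diminished responses to 2-AG and THC will be reported as reduced CB1 function, even if WIN is unaffected. We will make no claim about receptor number, since ligand-specific coupling changes could also explain that outcome. Weak DSE with normal responses to all three agonists will direct attention to endocannabinoid supply. Inhibitory synapses can carry much more CB1 and will require separate recordings.

Support for this approach is limited and varies between laboratories. We will check whether any difference among the agonists repeats across independent platings.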